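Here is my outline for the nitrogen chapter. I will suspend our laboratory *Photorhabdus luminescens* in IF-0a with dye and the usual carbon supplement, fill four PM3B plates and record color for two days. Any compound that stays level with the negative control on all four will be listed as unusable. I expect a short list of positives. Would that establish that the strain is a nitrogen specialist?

It would not. *Photorhabdus* grows and respires poorly in IF-0a, so four plates could repeat the same false negatives. It doesn't use inorganic nitrogen in these assays, so ammonium cannot serve as your positive control either. Compare IF-0a with ammonium-free modified M9 on a plain plate, matching dye, cell density, 20 mM mannose and 0.05% Casamino Acids, with mannose-free blanks. As the first remedy, run PM3B at 28°C in the complete M9 recipe with 20 mM D-mannose and no Casamino Acids. Hold the specialist claim until those plates are read.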